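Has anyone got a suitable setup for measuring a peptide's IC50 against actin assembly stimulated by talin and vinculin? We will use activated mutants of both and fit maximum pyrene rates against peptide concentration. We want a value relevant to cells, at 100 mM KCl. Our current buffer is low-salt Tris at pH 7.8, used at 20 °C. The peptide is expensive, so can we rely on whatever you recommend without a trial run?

The natural first move is to add KCl to your current buffer and start dosing. That leaves nothing to inhibit, because at 20 °C and pH 7.8 the pair's nucleation is already gone at 75 mM. In 100 mM KCl at 37 °C and pH 7.0, it stimulates polymerization strongly.

1. Change all three settings. Work at 37 °C in 5 mM Tris, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, adjusted to pH 7.0 while warm.
2. Without peptide, compare maximum rates for actin alone, with each protein and with both.
3. Repeat those four at 25 mM KCl, 20 °C and pH 7.8 as an activity control. If both sets fail, check the preparations. Talin needs released autoinhibition and an exposed vinculin-binding site, and vinculin needs both head-tail contacts broken.
4. Titrate the peptide in the warm condition, fitting the rate in excess of the matching actin baseline.
5. Repeat with profilin before claiming cellular relevance. Expect a much smaller stimulation to remain.
6. Describe the result as inhibition of stimulated polymerization. A claim about nucleation needs TIRF filament counts, and barbed-end capping, which persists at this salt level, needs its own assay.

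You can rely on the loss of nucleation in cool, salty buffer, so skip that titration. You can also rely on the warm recipe supporting the activated pair, on Tris falling in pH as it warms, and on actin alone being faster in the cell-like condition.

You cannot assume that your batches are active, or that warming alone will do, since it is unknown which change restores stimulation. Recovery above 100 mM KCl isn't established either.

Steps 2 and 3 use no peptide, so run them first, and start dosing only once the pair clearly outpaces its warm controls.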